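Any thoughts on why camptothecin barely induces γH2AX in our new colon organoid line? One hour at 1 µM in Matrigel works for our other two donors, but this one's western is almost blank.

Most likely fewer cells are in S phase, since camptothecin needs replication forks to turn trapped TOP1 into breaks. Slow-growing or differentiated organoids can look almost blank. Repeat two or three days after splitting, in fresh medium, with a one-hour pulse of 10 µM EdU and γH2AX co-staining. Include a responsive donor, plus irradiation or 20 µM etoposide as a positive control.

If EdU-positive cells are scarce but stain well, it's just proliferation. If the positive control also fails on the western, check total H2AX, remove the Matrigel cold, and lyse in hot SDS with sonication, because mild lysis leaves histones in the pellet.

If replicating cells respond to the control but not camptothecin, blot for TOP1 and try 1 to 10 µM for up to four hours. Low TOP1 would suggest real resistance.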